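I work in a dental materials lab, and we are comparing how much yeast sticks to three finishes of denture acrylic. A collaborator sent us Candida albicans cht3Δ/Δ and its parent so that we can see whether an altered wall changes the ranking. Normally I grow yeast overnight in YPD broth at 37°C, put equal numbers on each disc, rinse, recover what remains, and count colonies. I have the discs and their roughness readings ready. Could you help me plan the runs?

The main change I would make is to replace your overnight broth with plates. Without Cht3, cells grown in YPD broth remain attached after division. A cluster gives only one colony, so your counts would be low by roughly the average number of cells per cluster. Clusters also settle and rinse off differently, which could pass for an effect of the finish. Dropping to 30°C will not cure this, and a sonicator may not either. Growth on nutrient-poor agar, however, can give separate cells.

1. Pour Winge agar with 3 g of yeast extract, 2 g of glucose and 20 g of agar per liter.
2. Streak both strains and give them 24 hours at 30°C.
3. Transfer each to a fresh Winge plate and give it another 14 hours at 30°C.
4. Scrape the growth into PBS, wash it, and resuspend it in PBS. Do not refresh it in broth, and do not substitute liquid Winge, which is used to induce filaments.
5. View a few hundred particles from each strain and divide the cell bodies by the particles. You want similar values, with mostly singles and budding pairs. Keep one YPD culture of the mutant so that you can recognize clustering.
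6. Count the suspensions, equalize them, and apply them to the discs in PBS for a short, fixed time. Plate both the input and the recovered cells, and divide recovered by applied colony-forming units.

The support for this preparation is only qualitative, and it does not cover later growth on acrylic. Check the recovered cells too, and count individual cells by microscopy if clusters have returned.

Don't worry if the plate-grown mutant looks just like its parent, as that does not mean you received the wrong strain. Do state the medium and growth phase in your report, because both can affect the wall.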